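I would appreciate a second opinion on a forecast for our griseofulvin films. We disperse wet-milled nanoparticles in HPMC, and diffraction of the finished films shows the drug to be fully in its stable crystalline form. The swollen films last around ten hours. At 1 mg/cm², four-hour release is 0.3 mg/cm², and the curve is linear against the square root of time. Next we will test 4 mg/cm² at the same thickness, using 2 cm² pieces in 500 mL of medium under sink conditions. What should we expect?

Use ordinary Higuchi scaling. The case in which extra loading can reduce released mass involves amorphous particles, which can push the drug concentration inside a persistent gel above crystalline solubility and set up precipitation. Your particles are already the stable crystal. They stop dissolving at about saturation, so that driving force is missing.

1. When loading is well above the amount that dissolves in the gel, released mass at a fixed time grows roughly as the square root of loading. Your estimate is 0.3 × √(4 ÷ 1) = 0.6 mg/cm², or 15% of the payload.

2. Convert this to a sample concentration. A 2 cm² piece gives 1.2 mg in 500 mL, or 2.4 µg/mL. Standards from 0.2 to 5 µg/mL should cover the run.

3. Assay the new film's content, sample on your existing schedule, and plot mass per area against the square root of time. Expect about twice the present slope.

Swelling, erosion and the extra solids make the estimate approximate. A lower percentage alongside a higher mass is normal here and gives you no reason to change polymer.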